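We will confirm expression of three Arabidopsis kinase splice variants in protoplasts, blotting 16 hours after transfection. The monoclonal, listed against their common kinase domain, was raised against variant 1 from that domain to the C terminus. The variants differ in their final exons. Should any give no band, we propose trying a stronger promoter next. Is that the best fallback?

Review: The fallback assumes that a probe developed on one form sees its relatives. Those lacking the recognised feature read as absent at any abundance. Heparan sulfate offers a precedent, since it can lose antithrombin binding while keeping most of its 3-O-sulfate in motifs that antithrombin ignores.

This antibody may bind variant 1's tail. If so, a well-expressed variant would be judged a failure, and recloning would waste weeks.

First align each translated construct against the entire immunogen, since differently named variants may be identical or share part of a tail. Then tag them and probe with monoclonal and anti-tag together, in separate channels. A tag-only band would call for another antibody. Change the promoter only if the tag signal is missing too.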